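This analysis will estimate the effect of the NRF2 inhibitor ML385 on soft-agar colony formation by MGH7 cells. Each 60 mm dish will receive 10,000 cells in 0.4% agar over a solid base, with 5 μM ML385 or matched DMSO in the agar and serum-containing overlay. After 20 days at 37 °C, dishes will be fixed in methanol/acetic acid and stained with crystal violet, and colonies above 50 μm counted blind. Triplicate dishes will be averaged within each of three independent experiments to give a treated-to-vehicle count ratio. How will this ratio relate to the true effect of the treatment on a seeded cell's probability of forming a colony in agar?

A seeded cell is detached, briefly warmed in molten agar and then held in suspension, where it must survive and divide enough times to exceed 50 μm. ML385 is present from the start and might kill some cells early, possibly through targets other than NRF2. However, a cell killed on the first day has failed to form a colony just as surely as one that arrests later. Even substantial acute toxicity would therefore be part of the treatment effect being estimated. It would matter only for a further claim that NRF2 is specifically required for anchorage-independent growth.

Over the next 20 days, the cell experiences drug that equilibrates through the gel, binds partly to serum and may decay. Declining exposure could allow recovery, but that too belongs to the regimen as applied. Including drug in the base layer avoids dilution, and any feeding should be matched between arms. Heat and handling stress are shared with the DMSO controls.

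As the cell becomes a colony, it could merge with a neighbour, causing undercounting mainly in the fuller vehicle dishes. With 10,000 cells over about 21 cm², the average spacing seen from above is roughly 450 μm, and only a fraction will grow, at differing depths. Overlap should be minor for colonies near 50 to 150 μm, given a good single-cell suspension. Fixation and staining then act on colonies already trapped in agar and should treat both arms alike.

The ratio should therefore be an approximately unbiased estimate of the relative probability that a seeded cell forms a colony larger than 50 μm by day 20. Equal seeding numbers cancel, so a ratio of 0.4 would mean a 60% reduction in that probability. This includes death, arrest and growth slowed enough to miss the threshold, without distinguishing among them.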